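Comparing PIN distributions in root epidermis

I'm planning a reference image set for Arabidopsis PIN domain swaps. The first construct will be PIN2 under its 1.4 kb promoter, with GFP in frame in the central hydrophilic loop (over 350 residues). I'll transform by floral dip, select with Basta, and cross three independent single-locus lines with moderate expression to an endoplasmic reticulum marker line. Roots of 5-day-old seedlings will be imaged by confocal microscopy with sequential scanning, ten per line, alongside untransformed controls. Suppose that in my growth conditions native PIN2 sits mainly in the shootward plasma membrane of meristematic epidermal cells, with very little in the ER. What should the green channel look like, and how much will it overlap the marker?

Suppose your three lines agreed and the untransformed roots were dark, yet the reference images misrepresented PIN2. The step those checks cannot see is the fusion design, because every line carries the same insertion. If GFP disturbed folding or sorting signals, all three could show the same ER retention or loss of polarity.

To change the picture, the insertion would have to misroute a substantial share of the protein. That is unlikely here. The central loop is long, flexible and cytosolic, and it is the standard place to tag PINs because GFP can fold there without interrupting the membrane helices. Provided the junction spares the conserved phosphorylation motifs, targeting should be preserved. The native promoter and moderate expression also make overloading ER export unlikely. Rescue of a pin2 mutant's gravitropism would establish transport function if you later need that claim.

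The other possible misreading is optical. Cortical ER lies closer to the plasma membrane than a confocal microscope can resolve, so the signals can overlap at cell edges even with sequential scanning and a spectrally distinct marker. This could raise a whole-cell overlap score modestly, but it cannot reproduce the perinuclear ring and internal strands that genuine ER retention would give. Those are the places to judge colocalisation.

I expect the green channel to show bright, thin lines at the shootward ends of meristematic epidermal cells, giving a ladder pattern along each file, with much weaker lateral signal and a few endosomal puncta. The lateral root cap should also be labelled, as should the cortex, where young cells typically show rootward polarity. Overlap with the ER marker should be low and mostly confined to the unresolved cell margins, with little green around the nucleus or in the internal network. The construct should serve well as your polar plasma membrane reference.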